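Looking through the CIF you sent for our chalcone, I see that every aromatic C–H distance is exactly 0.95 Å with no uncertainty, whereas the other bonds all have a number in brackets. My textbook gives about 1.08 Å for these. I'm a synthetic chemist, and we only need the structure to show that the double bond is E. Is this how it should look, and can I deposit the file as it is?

Yes, that is how it should look, and those distances are no reason to change the file before depositing it.

- The hydrogens were placed at calculated positions and allowed to ride on their carbons, which is standard practice. The distance was fixed, so it has no uncertainty in brackets.
- X-rays see electrons, and hydrogen's electron density is pulled into the bond. The usual aromatic value for low-temperature X-ray data is therefore 0.95 Å. Your textbook's 1.08 Å is the distance between nuclei, as measured by neutron diffraction or spectroscopy.
- The E assignment rests on the carbon positions, which were refined. The torsion angle from the carbonyl carbon through the double bond to the aryl carbon is near 180° for E and near 0° for Z, and that is the number to quote.

Run the file through the free IUCr checkCIF service and keep the report, since many journals ask for it. Any A or B alerts should be fixed or explained, while C and G alerts are usually minor or informational. Then upload the CIF, including its reflection data, to the CCDC and put the deposition number in your paper. In the experimental section, it is enough to say that hydrogen atoms were placed in calculated positions and refined using a riding model.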